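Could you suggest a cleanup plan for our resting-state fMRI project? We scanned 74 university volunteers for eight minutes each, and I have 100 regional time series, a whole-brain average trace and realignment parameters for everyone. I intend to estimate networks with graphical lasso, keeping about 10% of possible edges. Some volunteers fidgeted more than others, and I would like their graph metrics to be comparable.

Regress the whole-brain trace g out first: fit x = a + b·g + e for each region, then give graphical lasso the residuals e. Appending g as another series looks equivalent, since partial correlations condition on everything else, but expect that to leave motion associations unchanged. Prior regression reduces them. Graphical lasso alone stays motion-sensitive at roughly 5–25% density, which includes your target, and becomes largely insensitive only in denser graphs.

Evidence is limited and regression can distort group differences, so keep an unregressed version and compare how each version's metrics correlate with mean framewise displacement.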